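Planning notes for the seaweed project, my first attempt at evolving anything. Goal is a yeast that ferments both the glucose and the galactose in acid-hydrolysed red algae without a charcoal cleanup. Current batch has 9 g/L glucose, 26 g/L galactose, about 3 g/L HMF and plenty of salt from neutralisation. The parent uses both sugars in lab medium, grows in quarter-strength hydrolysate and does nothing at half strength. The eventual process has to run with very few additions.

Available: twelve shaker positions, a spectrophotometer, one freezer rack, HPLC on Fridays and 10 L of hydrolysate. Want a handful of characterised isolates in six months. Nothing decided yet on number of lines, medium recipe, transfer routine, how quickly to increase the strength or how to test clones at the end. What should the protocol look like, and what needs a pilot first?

I'll run six hydrolysate lines and two lab medium controls, leaving four positions for tests. Cultures will be 20 mL at 30 °C with airlocks. Eighty transfers averaging 60% strength will use about 6 L, so I'll freeze the batch in aliquots and reserve 3 L for testing.

First comes a two-week pilot covering 25 to 50% strength, plus lab medium with matching salt, HMF or both, to identify the barrier. If it's salt, I'll revisit neutralisation. I'll also compare no supplement with 1 g/L urea, with and without phosphate, and keep the leanest recipe that lets cultures finish the galactose, at pH 5.5.

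Lines start at 25 to 30% and about OD 0.1, read on washed cells. I'll transfer every two or three days, once galactose is mostly consumed, since earlier transfers would mainly select for growth on glucose. A medium so lean that growth stops early might do the same, so if lines stall with galactose left, I'll try branches with 10 g/L yeast extract and keep them if they finish it. Weight loss, checked against Friday's HPLC, will set the timing. Strength rises five points after three steady transfers and drops a step after a failure. I'll keep the previous flasks, and fortnightly check purity and freeze stocks in 15% glycerol.

In month five, I'll pick eight colonies per line, passage twice in lab medium to remove acclimation, and screen in tubes of hydrolysate with only the additions the process allows. The best five, from different lines, go against the parent in triplicate for galactose use, ethanol yield and lag, ideally in a second hydrolysate batch too.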